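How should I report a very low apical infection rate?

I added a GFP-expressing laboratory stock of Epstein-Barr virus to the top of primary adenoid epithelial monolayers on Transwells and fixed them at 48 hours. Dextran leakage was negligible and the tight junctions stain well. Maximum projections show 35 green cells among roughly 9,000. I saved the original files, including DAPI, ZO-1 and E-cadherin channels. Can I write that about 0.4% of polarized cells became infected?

Open all 35 cells in XZ and YZ and establish whether each belongs to the monolayer. Mark the sheet first with GFP turned off. A member has its nucleus among the surrounding nuclei and takes part in their ZO-1 belt. A cell above that belt, with others underneath, goes in an overlying column. Unclear cases go in a third.

Your projection collapses these groups together, and taking the highest slice would favor overlying cells. Such cells can be unpolarized, displaying receptors hidden in the sheet below, while dextran and junction results remain perfect.

Report green members as a percentage of all members, alongside the other columns. Image more preselected fields if possible, since you need around 100 green members for ±20% relative precision.

Hold off on labeling the overlying column spurious. That interpretation rests on qualitative evidence, and an epithelium may squeeze out cells after they become infected. Run mock inserts to compare overlying numbers, add earlier harvests, and look for GFP cells in apical washes. If positives start within the layer and later turn up above it, counting only those that remain misses real infections.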